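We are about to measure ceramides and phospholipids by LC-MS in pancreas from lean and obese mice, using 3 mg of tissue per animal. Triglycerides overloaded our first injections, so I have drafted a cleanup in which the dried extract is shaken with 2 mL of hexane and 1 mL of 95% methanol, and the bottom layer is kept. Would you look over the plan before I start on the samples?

Cut the water to an accurately measured 2%, keeping your volumes. Ceramides move readily into hexane as methanol gets wetter. Relative to water-free methanol, your recipe would sacrifice over half their signal, with no evident protection for shorter chains, whereas 2% sacrifices about a quarter. It still clears most triglycerides and cholesteryl esters and retains phospholipids and hexosylceramides. Add deuterated ceramide alongside your other standards before extraction to correct for the remaining loss. Fattier tissue may behave differently, so first check both layers of a pooled extract from the obese mice.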